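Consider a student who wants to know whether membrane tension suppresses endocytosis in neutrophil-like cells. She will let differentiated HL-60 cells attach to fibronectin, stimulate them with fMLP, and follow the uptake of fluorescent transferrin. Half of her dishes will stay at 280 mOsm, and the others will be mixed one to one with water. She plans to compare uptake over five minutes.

Tether force, the mechanical readout of membrane tension, does not rise detectably with every drop in osmolarity. Attached, chemoattractant-treated HL-60 cells show no clear increase at 140 mOsm and keep their polarity. At 70 mOsm, force grows by around half and polarity vanishes. A one-to-one mixture may thus leave the student's hypothesis untested.

Because results vary from one laboratory to another, she should measure tether force before and after both dilutions, alongside an isotonic addition. She should then assay uptake at the least severe dilution that raises force in her cells.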